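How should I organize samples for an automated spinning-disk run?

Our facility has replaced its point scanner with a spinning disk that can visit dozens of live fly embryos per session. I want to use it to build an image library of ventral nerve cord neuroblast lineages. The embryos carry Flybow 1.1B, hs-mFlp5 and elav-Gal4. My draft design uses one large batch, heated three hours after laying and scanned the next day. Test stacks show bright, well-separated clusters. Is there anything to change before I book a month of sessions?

Best answer: Split the batch into two cohorts and heat them at different ages. A faster microscope can only find the clones you have induced.

Your design would work if the color switched in the neuroectoderm and passed to every future neuroblast. However, switching appears to occur once a neuroblast has delaminated, often after its first division. A pulse at three hours therefore yields few clones from NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4, about a fifth of your library.

1. Collect eggs for one hour at 25°C on separate plates for the two cohorts. Each gets one shock.
2. Heat the first at stages 5–8, about 2.5–3.5 hours after laying. Heat the second at stage 11, about 6–7 hours after laying.
3. Begin with 28 minutes in a 37°C bath, using sealed agar plates, and adjust until clones are separable.
4. Move the plates to 14.5°C to curb further switching. Give the first cohort 16–18 hours there and then 5.5 hours at 25°C. Give the second 20 hours and then 2 hours at 25°C. Rewarming brightens the signal.
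5. Scan live at stages 16–17, including the default GFP channel to place clones within the cortex and neuropil.
6. Assign lineages by cluster position and axon paths, and check dye-labeled references for absent cells.
7. Update a tally by lineage and cohort after each session. If one stays rare, shift the shock toward its delamination time before booking more hours.

Choose library images of early lineages from the first cohort, since they have already made several progeny by stage 11. Even those clones will often lack first-born neurons such as aCC and pCC, so say so in the captions.

The switching time is inferred, and these windows may not be optimal. Let your tally guide you, and accept that NB5-5 may never appear.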